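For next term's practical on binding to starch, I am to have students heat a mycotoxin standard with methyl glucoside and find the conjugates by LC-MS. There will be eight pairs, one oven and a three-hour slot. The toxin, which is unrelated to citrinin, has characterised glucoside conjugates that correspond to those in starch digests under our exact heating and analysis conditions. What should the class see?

A small sugar is speaking for a polymer here, which misleads whenever the two give different products. Citrinin comes to mind: methyl glucoside degrades it, nobody knows why, and leaves almost no identifiable conjugate. For that toxin I would heat starch itself, digest with α-amylase, and seek m/z 369.154 and its homologues, allowing for lost water and CO₂.

For our toxin, though, agreement with starch is already established under the conditions we will use. The model does work for some mycotoxins, and this is one. Students should see the known conjugate peaks after heating, so I will order the glucoside and keep the established mass list.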